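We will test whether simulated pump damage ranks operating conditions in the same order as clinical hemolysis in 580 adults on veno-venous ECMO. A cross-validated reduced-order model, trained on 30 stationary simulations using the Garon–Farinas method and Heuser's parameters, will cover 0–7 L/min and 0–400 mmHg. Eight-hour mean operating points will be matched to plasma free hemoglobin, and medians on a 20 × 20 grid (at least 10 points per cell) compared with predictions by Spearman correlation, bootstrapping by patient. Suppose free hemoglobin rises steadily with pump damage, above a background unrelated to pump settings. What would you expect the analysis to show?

Spearman correlation depends only on ordering. If free hemoglobin rises steadily with pump damage, a background unrelated to pump settings raises the cell medians and adds scatter without systematically rearranging them. Taking medians also limits the influence of occasional extreme values from clotting or difficult sampling.

One concern is the choice of Heuser's parameters, since alternative sets give very different absolute hemolysis. The multiplying constant, however, has no effect on ranks. The exponents could matter, but they would have to reverse many pairs of operating points to alter the conclusion. The common sets all make damage rise steeply with shear stress and less than proportionally with exposure time, so changing sets should mainly swap conditions with similar predicted damage. Recalculating with a second set would probably move the coefficient only modestly.

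A second concern is that the Garon–Farinas index describes damage per pass, whereas plasma concentration reflects release per unit time and clearance. Multiplying the index by flow could reorder some cells, especially at very low flow, where each pass is damaging but little blood passes. To erase the association, such reversals would have to dominate the grid. That is unlikely when free hemoglobin is assumed to track damage and the ten-point minimum largely confines the comparison to usual clinical flows, across which pressure and rotor speed strongly influence both measures.

The analysis should therefore show a clear positive Spearman correlation, probably strong across well-populated cells, with a patient-bootstrap interval above zero. The highest medians should occur where predicted damage is greatest, generally at high pressure head, while gentle settings approach a nonzero background. The exact coefficient depends on the size of the pump effect relative to the remaining scatter. This would support using the model to rank operating conditions, without establishing absolute hemolysis or predicting an individual patient's value.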